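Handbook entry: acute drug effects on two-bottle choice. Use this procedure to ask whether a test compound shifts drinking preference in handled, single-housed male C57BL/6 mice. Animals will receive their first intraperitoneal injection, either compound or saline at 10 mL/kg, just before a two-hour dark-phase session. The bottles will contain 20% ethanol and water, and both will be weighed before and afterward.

Preference is a ratio, so extra water drinking alone lowers it. Unfamiliar injections cause this in short sucrose tests, which call for daily vehicle injections beforehand. Here the choice is 20% ethanol, where a first saline injection does not raise water intake.

1. Handle the mice and establish stable drinking as usual, to provide a baseline.
2. Include a same-day saline group, to isolate the compound's effect.
3. Report both volumes with preference, to show which changed.
4. Proceed without extended injection habituation, because this test does not call for it.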